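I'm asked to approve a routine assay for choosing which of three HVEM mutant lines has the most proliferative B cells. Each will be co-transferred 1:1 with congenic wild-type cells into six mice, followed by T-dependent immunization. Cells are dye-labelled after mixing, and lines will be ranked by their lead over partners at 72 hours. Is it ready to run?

Unequal dye loading doesn't trouble me, since both populations are labelled in one tube.

I'm less happy that each candidate can influence its own benchmark. A score improves just as readily when the benchmark sinks. In zebrafish editing, removing faulty products raises the share of edits that are exact, without any detectable rise in exact yield.

Here the benchmark is the wild-type partner, which HVEM-deficient cells can slow. If these alleles do likewise, I might select the best suppressor of neighbours and call it the best divider.

So it isn't ready. I'll add parallel littermate:wild-type mixes, six mice each, matching reference cells, allotypes, ratio, dose and immunization. Merely subtracting their gap would leave any suppression in the score. I'll rank lines by mutant minus littermate highly divided fractions, and report the change in their partners separately, both with confidence intervals.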